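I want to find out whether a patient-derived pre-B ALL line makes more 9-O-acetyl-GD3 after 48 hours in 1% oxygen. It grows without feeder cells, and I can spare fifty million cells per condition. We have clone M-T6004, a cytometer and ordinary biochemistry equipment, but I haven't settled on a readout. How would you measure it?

Most people would first ask about antigen from contaminating stroma, but you have no feeders. What matters more is that your reagent recognises only a small piece of the molecule you want to measure. Small features can persist through treatments assumed to abolish them, so informative tests get dismissed untried. Microscopists do this with fluorescent proteins in paraffin sections, where strong reporters can still glow, probably because a surviving fraction is plenty.

The test you might dismiss is a Western, since the named antigen is a lipid with a labile acetyl group. But the antibody binds a glycan, and proteins probably carry similar ones. If low oxygen increased those, cytometry could suggest extra ganglioside where there was none.

Protein-bound 9-O-acetyl sialic acid can withstand SDS-PAGE and transfer, and M-T6004 detects numerous proteins in pre-B ALL lysates, including sialylated nucleolin near 100 kDa and a band near 75 kDa. Your pattern may differ, but you can't treat cell staining as purely lipid.

Split each harvest. Extract lipids from one part without alkaline treatment, and compare equal cell equivalents by thin-layer immuno-overlay. That answers your question. Lyse the rest in 1% Triton X-100 at pH 7.4, and probe adjacent blot strips with M-T6004 and anti-nucleolin. If bands line up, confirm the identity by immunoprecipitating nucleolin and blotting it with M-T6004.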